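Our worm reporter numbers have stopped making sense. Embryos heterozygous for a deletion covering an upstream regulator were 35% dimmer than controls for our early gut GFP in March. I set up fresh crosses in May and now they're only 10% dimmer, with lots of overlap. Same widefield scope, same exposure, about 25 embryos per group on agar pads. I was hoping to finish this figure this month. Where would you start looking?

I'd start with embryo stage. Early gut reporters brighten quickly, so a small age mismatch can create or hide a 35% difference, and heterozygotes may catch up later. Either month could be the misleading one.

1. Restage both image sets by gut cell number or morphology, and compare like with like. If the results converge, you have your answer.
2. Check whether May's group includes the wrong genotype. Self progeny or a heterozygous deletion parent can mix in normal embryos, often giving two clusters of values. PCR the parent strains, and bring the reporter in through the male so that only cross progeny glow.
3. Compare cross direction, temperature and maternal age. A deletion from the mother can also reduce maternal product, and starvation or transgene silencing can shift expression.
4. Compare raw control and background intensities. A dimmer lamp alone should preserve the ratio, but unsubtracted background or saturation will shrink the difference.

If the existing images don't settle it, thaw fresh stocks and run three independent crosses at 20°C, with controls crossed the same way. Image both groups in each session at a fixed time after the four-cell stage. That should take two to three weeks, so thaw now. Show each replicate's effect in the figure, even if it proves to be nearer 10%.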